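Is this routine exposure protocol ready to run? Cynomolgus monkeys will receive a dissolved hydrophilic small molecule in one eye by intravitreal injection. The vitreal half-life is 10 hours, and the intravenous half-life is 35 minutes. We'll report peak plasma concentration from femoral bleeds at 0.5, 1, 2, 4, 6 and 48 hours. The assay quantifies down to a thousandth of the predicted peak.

Sensitivity is the usual anxiety with ocular doses, but you have ample margin.

Your schedule, though, is clustered where the peak would be if leaving one tissue meant immediately entering the next. Any slow leg in that journey moves the maximum later, potentially into hours when nobody is sampling.

Your gap runs from 6 to 48 hours, so you could underreport the peak and overstate the safety margin. In rabbits, a fast-clearing small molecule can peak at 10–24 hours rather than 2, probably owing to an intermediate stage nearly as slow as vitreal elimination. Findings elsewhere are uneven, and for your monkeys this is only a possibility that needs checking.

Before starting, simulate direct transfer and transit half-lives of roughly 3, 10 and 30 hours. Retain the early bleeds, since some drugs peak promptly, and add 10, 14, 18, 24, 30 and 60 hours. Then fit a transit compartment's rate to the plasma results, leaving vitreal and systemic rates fixed, and see which model captures the whole curve.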